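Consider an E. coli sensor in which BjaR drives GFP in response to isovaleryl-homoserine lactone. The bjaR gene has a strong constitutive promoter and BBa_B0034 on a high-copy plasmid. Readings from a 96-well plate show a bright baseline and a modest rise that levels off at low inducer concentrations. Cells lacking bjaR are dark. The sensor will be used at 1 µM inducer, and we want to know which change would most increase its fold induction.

Uninduced fluorescence arises partly because BjaR has slight activity without ligand, which adds up when the protein is abundant. In a simple model, let x be BjaR abundance relative to the amount that half-saturates the promoter when induced, and let ε be its relative activity without ligand. With reporter capacity M, the baseline is b = Mεx/(1 + εx) and the plateau is a = Mx/(1 + x). Therefore:

a/b = (1 + εx)/[ε(1 + x)].

At enormous x, this approaches one. Lowering x reduces b while the induced promoter stays nearly saturated. Removing the excess can even raise a, possibly by freeing resources and increasing M, though that explanation is untested.

So give bjaR BBa_B0033, a nominal hundredfold cut in translation, and try a still weaker start-codon variant. Leave GFP translation strong.

Scarcer BjaR needs more ligand, raising the half-maximal concentration, EC50. A 95% response requires a dose of EC50 × 19^(1/h), so with Hill coefficient h = 1, your 1 µM accommodates an EC50 near 50 nM. Measure all three curves and choose the best ratio within that limit, confirming that b exceeds autofluorescence.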